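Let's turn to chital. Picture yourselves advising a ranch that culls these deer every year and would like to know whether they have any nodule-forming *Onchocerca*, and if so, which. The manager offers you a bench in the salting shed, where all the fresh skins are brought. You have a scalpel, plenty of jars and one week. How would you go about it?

Search each carcass as well as its skin. In wild Swiss red deer, *O. jakutensis* nodules peel away with the hide while *O. flexuosa* nodules stay put on the muscle fascia. That's an eyewitness finding, with no counts by surface behind it, and chital are untested. Assume that here, too, skins alone could lose you a species. So move your bench to where the skinning happens. On every animal, cover the inner hide at the lower back and thighs, then the carcass from shoulder blades to sacrum, and its thighs too.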